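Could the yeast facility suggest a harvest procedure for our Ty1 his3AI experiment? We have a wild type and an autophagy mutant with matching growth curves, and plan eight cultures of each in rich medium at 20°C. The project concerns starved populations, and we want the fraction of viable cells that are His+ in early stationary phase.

You will be scoring a minority after many generations, and a minority that multiplies poorly ends up underrepresenting the events that created it. That matters when His+ counts are used to infer mobility during growth. The fraction declines with regrowth, probably because Ty1 activity is costly, and early stationary cultures can give roughly sixfold lower apparent rates. Such work needs mid-exponential harvests after equal doublings.

The error, however, requires one phase to stand in for another. You want the composition of the stationary population itself, so any loss along the way belongs in your answer.

Grow both strains to early stationary phase as usual, and plate directly on histidine-free and rich media. Divide His+ counts by viable counts, correcting for dilution, and report stationary-phase frequencies.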